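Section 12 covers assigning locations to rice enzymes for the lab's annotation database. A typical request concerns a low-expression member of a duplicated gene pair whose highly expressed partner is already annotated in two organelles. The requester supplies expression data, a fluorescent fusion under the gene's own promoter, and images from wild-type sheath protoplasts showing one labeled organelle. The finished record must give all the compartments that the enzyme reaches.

Wild-type images can give an incomplete list, because a scarce protein may be undetectable in one compartment while a redundant, abundant paralog is present. Raising the laser power may not reveal it. Step 2 matters most.

1. Obtain and verify a knockout of the abundant paralog in the same cultivar. Choose a healthy single mutant, because the poor condition of a double mutant complicates interpretation.
2. Transfect the native-promoter fusion into knockout and wild-type protoplasts on the same day. This tests for a concealed pool without altering the promoter.
3. Transfect more wild-type cells with a version driven by a strong promoter, such as maize ubiquitin. This asks whether protein abundance limits detection.
4. Prepare cells expressing the tagged paralog to show that you can detect the suspected organelle. Prepare cells of each genotype with organelle dye alone to set background thresholds.
5. Image after about 24 hours, using identical settings so that the genotypes are comparable. Expose for the faint organelle, even if the bright one saturates.
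6. Score marker overlap in single optical sections, since projections can superimpose separate objects. Record the fraction of positive cells in each preparation to show consistency.
7. Accept targeting as supported when both the knockout and the strong promoter reveal it. Mark signal seen only with overexpression as tentative, because excess protein can be mistargeted.
8. Measure the gene's transcript in both genotypes to check for compensatory induction. Seek independent support from wild-type organelle proteomics or compartment-specific complementation. Stable native-promoter lines can be too dim to exclude a location.
9. Enter each location with the conditions that revealed it, because detection in a mutant does not establish the wild-type amount.

The supporting evidence is qualitative and limited to one Arabidopsis pair, and the mechanism is unknown. Check a rice result with a second allele or by restoring the paralog. Skip the knockout if shared function is implausible or only the main wild-type location is needed.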